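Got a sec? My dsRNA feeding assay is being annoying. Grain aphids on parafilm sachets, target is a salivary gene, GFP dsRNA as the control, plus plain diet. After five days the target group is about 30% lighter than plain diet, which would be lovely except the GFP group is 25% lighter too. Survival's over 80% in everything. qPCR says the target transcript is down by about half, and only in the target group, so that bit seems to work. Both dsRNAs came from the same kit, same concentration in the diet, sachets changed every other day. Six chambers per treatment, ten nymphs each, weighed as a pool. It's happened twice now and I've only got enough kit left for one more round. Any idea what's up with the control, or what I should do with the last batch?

My best bet is that both preps carry something that puts aphids off the diet, such as salts or residual ethanol. Next is diet dilution, if the plain diet got no matching buffer, then a general effect of dsRNA dose. The knockdown looks real, but 30% versus 25% doesn't yet show a specific weight effect.

Before using the kit, compare plain diet with diet plus the same volume of elution buffer. If that reproduces the loss, you've found it. Check leftover dsRNA too, since an A260/230 well below 2 suggests carryover.

For the last batch:

- Ethanol precipitate both dsRNAs, wash twice with 70% ethanol, air dry and dissolve in water. Add equal volumes to every diet, including a water control.
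- Run both at the current dose and a third of it, with about ten chambers each if yield allows. If GFP recovers at both doses, blame the preparation. Recovery only at the lower dose points to dsRNA load.
- Count honeydew spots as a rough measure of intake, and repeat the qPCR.
- Move some aphids onto wheat after three days, caged singly, and follow growth and reproduction.

That last step matters most, because many salivary genes are needed on plants but hardly at all on sachets. Even if GFP still reduces weight, target versus GFP remains a valid comparison.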